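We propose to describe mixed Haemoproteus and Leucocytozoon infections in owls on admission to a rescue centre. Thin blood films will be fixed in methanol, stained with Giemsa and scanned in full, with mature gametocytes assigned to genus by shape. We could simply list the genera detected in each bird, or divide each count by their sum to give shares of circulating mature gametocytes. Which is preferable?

Large infected cells do collect at the edges of a film, but scanning all of it answers that objection.

I also paused over using the sum of two counts as the whole. That misleads when each member must be recognised by its own sequence and some are recognised less readily. Species-specific rRNA probes, for instance, can pass their controls yet miss Plasmodium in co-infected tissue, flattering the better-labelled species. Such counts need a genus probe on an adjacent section, with any shortfall left unassigned.

Here, however, nothing depends on recognising a sequence. One general stain shows both parasites, and their mature gametocytes look quite different, so no cell goes unseen for want of a bound probe. Take the second option. Divide each count by the sum for that bird, and report the shares with the numbers counted.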